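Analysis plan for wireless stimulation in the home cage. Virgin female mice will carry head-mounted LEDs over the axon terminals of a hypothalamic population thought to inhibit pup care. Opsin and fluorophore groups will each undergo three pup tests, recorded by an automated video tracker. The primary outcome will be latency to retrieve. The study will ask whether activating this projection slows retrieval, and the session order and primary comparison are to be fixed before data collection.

Females will remain pup-naive until their first stimulated test. With perifornical urocortin-3 cell-body activation, one prior unstimulated encounter masks the slowing of retrieval, probably through learned parenting. That would need checking for terminal stimulation, but makes stimulating first the safer choice.

Both groups will receive identical ON, OFF, ON sessions at fixed intervals of at least 24 hours. We will test the group-by-session interaction, censoring non-retrievers and expecting any deficit mainly in the second ON session. No pup baseline will be collected, and the tracker will be calibrated using other animals.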